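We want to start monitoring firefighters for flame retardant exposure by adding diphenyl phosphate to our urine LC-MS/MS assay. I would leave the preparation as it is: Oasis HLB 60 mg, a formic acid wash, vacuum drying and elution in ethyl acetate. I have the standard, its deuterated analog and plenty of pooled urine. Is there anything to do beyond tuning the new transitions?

Yes, check the cartridge. With that preparation, diphenyl phosphate comes through HLB much worse than through Bond Elut Plexa 30 mg, even though most analytes do well on either.

On each sorbent, extract six portions of your pool. Add the deuterated analog and your other targets to three before loading, and to the remaining three eluates before evaporation. Dividing the early-spike area by the late-spike area gives the fraction recovered. Inspect every target, because Plexa has weaknesses too, notably 5-hydroxy-imidacloprid.

Move to Plexa unless it sacrifices something for which you need more sensitivity.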